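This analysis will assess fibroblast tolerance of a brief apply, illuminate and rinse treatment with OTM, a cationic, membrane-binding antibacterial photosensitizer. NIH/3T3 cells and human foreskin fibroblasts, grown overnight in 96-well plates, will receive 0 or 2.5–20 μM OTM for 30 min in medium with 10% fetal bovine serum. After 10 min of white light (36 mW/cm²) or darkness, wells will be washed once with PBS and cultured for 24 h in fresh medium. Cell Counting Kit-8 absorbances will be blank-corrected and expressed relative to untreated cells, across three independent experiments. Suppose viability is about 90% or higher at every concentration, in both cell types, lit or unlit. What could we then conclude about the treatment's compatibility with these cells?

Imagine that you report good tolerance and the treatment later damages fibroblasts, even though your blanks, dark wells and light-only wells all behaved. The step those controls cannot see is how much OTM reached the cells. Medium with 10% serum contains roughly 30–40 μM albumin, which could bind some of a membrane-seeking compound and intercept some singlet oxygen. That could make the same nominal dose harsher in plain buffer. However, fibroblasts in tissue or a wound are normally bathed in at least this much protein, so serum is a reasonable condition for a tolerance test. It would mislead mainly if you claimed selectivity by comparing these results with bacterial killing in PBS.

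Working back from the plate reader, we might instead suspect that the assay hid an injury. CCK-8 measures metabolic reduction, so residual dye or unusually active survivors could prop up the signal. But disguising even 30% cell loss as 90% viability would need nearly 30% more signal per survivor, in both cell types, with compensation that kept the dose response flat. That is unlikely. Washing and replacing the medium remove most free OTM, detached cells would lower the reading, and 24 hours allows membrane damage and most ensuing death to show.

The rinse itself does not let the cells escape the intended challenge. OTM is present throughout illumination, which delivers about 22 J/cm², and washing afterwards reproduces the treatment you mean to assess.

You could therefore conclude that this brief treatment is well tolerated by both NIH/3T3 cells and human foreskin fibroblasts, with little or no dark toxicity or phototoxicity up to 20 μM, as judged by metabolic viability at 24 hours. State the conditions with the claim: 30 minutes in 10% serum, 10 minutes of white light at 36 mW/cm², then a rinse. Prolonged or repeated exposure would be a separate question.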